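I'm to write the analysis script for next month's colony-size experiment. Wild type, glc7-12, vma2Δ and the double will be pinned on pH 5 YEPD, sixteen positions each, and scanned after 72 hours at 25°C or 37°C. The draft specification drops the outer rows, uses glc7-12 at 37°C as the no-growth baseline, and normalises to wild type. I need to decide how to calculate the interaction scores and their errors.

Every score will inherit that baseline, and it comes from a living strain that is assumed not to grow. A conditional mutant supplies a zero only where its defect is known to hold. On a different medium, the supposed blank may contain real growth.

If I subtract it here, I'll force the fitness of glc7-12 to zero. The predicted fitness of the double will then be zero too, and its measured value will come out negative. Clipping that to zero would give me no interaction at all.

And there will be real growth to subtract. YEPD buffered to pH 5 allows glc7-12, like rsp5-1, to grow at 37°C, though the reason isn't known. Very poor growth belongs to the double with the vma deletion, which is just the difference I'd be erasing.

I'll take background from empty agar instead, and treat glc7-12 as a measured strain, without assuming it reaches wild-type size. For each plate, I'll divide by wild type and subtract the product of the singles from the double. Errors will come from independent spores. I'll also request wild type and glc7-12 on unbuffered YEPD at both temperatures, and have the script flag glc7-12 growth at 37°C only on those plates.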